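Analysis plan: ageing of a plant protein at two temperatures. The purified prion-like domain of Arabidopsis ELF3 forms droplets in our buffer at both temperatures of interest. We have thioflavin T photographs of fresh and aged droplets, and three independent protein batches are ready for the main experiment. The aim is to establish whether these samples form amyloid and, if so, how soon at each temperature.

The primary endpoint will be the half-time of whole-sample thioflavin T fluorescence, recorded every 15 minutes from mixing. After blank subtraction, each curve rising clearly above drift will be timed at the midpoint between its starting signal and plateau. Unfinished curves will be extended, and flat ones reported as no conversion detected. Conversion will require a sustained rise plus unbranched fibrils in electron micrographs of aged, but not fresh, material. Droplet brightening and deformation will not be required, because condensates can remain round and similarly fluorescent throughout amyloid formation.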